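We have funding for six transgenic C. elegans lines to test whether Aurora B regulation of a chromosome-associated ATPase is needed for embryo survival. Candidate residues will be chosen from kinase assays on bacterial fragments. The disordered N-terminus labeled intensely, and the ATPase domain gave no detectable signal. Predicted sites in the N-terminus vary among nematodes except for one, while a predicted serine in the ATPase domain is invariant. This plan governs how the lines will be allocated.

Allocation will wait until the ATPase region has been retested. Its bacterial fragment may have misfolded and concealed a site, so spending every line on the N-terminus could miss the residue that matters. Evidence on how commonly this occurs is thin, but checking takes only a few constructs.

We will express pieces of about 120 residues surrounding the invariant serine, placing boundaries in loops within the domain and recording solubility. These and the original fragment will be assayed with Aurora B and INCENP, alongside kinase-dead, tag-only, and no-substrate controls. Signal will be corrected for background and expressed per mole, and sites will be confirmed by alanine substitution.

If any piece shows reproducible, kinase-dependent labeling at that serine, however modest, its alanine and glutamate versions will receive two lines. The conserved N-terminal site will receive two, and wild-type controls two. The serine will be set aside provisionally only if short, soluble pieces also fail.

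We will compare rescue of null embryos and seek phosphorylation in native protein, since truncation can expose buried residues. Failure of both substitutions could mean either structural damage or a need for phosphorylation cycling.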